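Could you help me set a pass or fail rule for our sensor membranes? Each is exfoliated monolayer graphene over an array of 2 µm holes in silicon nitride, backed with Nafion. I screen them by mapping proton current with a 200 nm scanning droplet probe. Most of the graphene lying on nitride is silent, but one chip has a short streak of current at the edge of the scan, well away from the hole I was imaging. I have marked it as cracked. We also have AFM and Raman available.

First find out whether that streak follows a wrinkle to any hole, including one outside your scan. A wrinkle leaves a cavity under the sheet, so protons that cross the crystal may travel along it to the Nafion, probably through trapped water. Failing every chip with current over nitride could therefore discard intact membranes.

Record AFM height and adhesion on the coated chip, since coating itself creates wrinkles. Make the image wide enough to include the surrounding holes, and look for ridges a few nanometres high and tens of nanometres wide. Then overlay the current map. An active ridge will look about as wide as your droplet.

If the streak tracks a ridge that reaches a hole, record it as probable channel transport and do not fail the chip for that alone. If it has no such connection, investigate leakage or damage. Either way, confirm that the Raman D peak is absent, and take your blank from flat supported graphene away from ridges and rims.

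The evidence for these channels is sparse and comes from monolayer hBN, so let the overlay decide for your graphene.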